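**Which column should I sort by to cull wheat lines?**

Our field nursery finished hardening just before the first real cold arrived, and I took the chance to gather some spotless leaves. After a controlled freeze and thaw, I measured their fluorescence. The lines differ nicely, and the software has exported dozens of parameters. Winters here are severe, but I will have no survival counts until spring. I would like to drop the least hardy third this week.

**Best answer**

Culling now could throw out hardy lines and keep tender ones, whichever column you choose. Differences among freshly hardened leaves are a poor guide to overwintering. The test becomes much more informative after prolonged frost, perhaps because natural freezing changes the photosynthetic membranes, though nobody has proved that.

Go back near the end of winter, before growth restarts, and take around ten leaves per line from across your replicates. Choose only uninjured ones, since the benefit of waiting holds for those too.

Put them in bags with ice for nucleation. Run a dark cycle from 0 down to −18 °C, stay there for four hours, and return to 2 °C, with both ramps at 1.5 °C per hour. After 30 minutes of dark adaptation at room temperature, use a saturating flash to obtain Fo, Fm, F300 at 300 µs and FJ at 2 ms.

With φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo), sort on these columns, with the highest being hardiest:

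- Trapping is TRo/CS = φPo × Fo.
- Electron transport is ETo/CS = φPo × (1 − VJ) × Fo.
- Reaction-center density is RC/CSo = φPo × (VJ/Mo) × Fo, or RC/CSm when the final Fo is replaced by Fm. Use both.

You can vet a run without survival counts. For each date, correlate the line means of those four with dissipation, Fo − TRo/CS. Every sign should be negative. Otherwise, the plants probably need longer in the cold. Try this on your existing export.

If the signs are right, the four should also rise with ETo/RC = (Mo/VJ)(1 − VJ), usually with correlations above 0.7. No relationship hints at heavy field damage but does not disqualify the run. These are after-the-fact rules of thumb, so back up costly decisions with whole-plant regrowth tests.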